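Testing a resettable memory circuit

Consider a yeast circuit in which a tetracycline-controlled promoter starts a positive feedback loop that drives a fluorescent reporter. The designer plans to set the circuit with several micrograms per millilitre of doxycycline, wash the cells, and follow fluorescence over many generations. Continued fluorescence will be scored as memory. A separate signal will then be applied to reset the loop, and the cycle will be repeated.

Titrate doxycycline to the lowest fully switching dose, using threefold steps from below 300 pg/ml up to the customary concentration. That trace fully arrests one trypanosome RNAi line, which regrows after a 12-hour pulse and washing, in my view because too little drug remains to sustain induction. Yeast may need far more. Lingering induction would imitate memory, so pulse a control strain lacking feedback, wash half, and follow both halves for three days. Score memory and test resetting only once the washed control goes dark.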